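Building a spider family tree takes sequences from many genes. I read that animals left for years in 95% ethanol without refrigeration can provide them through RNA, which I'd have given up for lost. Removing water probably slows its decay, and overlapping scraps can be assembled.

I also read about extracting bacterial DNA with alkali. This unzips the double helix, while the next sequencing step needs it zipped. Still, some such extracts work well once purified, by a mechanism that remains unknown. What links the two is that the assay asks for less than an unharmed specimen.

Now for my own job.

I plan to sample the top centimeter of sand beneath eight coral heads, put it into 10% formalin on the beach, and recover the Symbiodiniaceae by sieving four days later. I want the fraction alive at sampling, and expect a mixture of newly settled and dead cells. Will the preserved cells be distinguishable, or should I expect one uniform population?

Again a damaging step stands between specimen and assay, and again something small may come through it. My formalin matches the ethanol and alkali, and resistance to a dye matches the usable nucleic acid. If I expect uniformity, I'll either fetch fresh sand unnecessarily or count intact cells and probably get too high a live fraction.

My reading can't tell me whether this particular property lasts. For that I depend on slender, unexplained evidence that Symbiodiniaceae fixed alive in 10% formalin continue to shut out trypan blue, while previously dead ones don't. So I should expect two classes, golden-brown and blue, in proportions I can't predict.

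I'll identify cells by shape and score them by color after five minutes in 0.16% dye. Healthy and heat-killed cells will get the same four days in formalin and the same sieving. Provided that they come out brown and blue respectively, I'll take brown/(brown + blue) as each sample's live fraction.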